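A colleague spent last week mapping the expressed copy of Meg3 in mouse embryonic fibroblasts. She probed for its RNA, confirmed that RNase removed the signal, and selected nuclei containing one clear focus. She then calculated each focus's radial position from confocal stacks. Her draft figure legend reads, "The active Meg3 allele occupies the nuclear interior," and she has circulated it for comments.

For now, the legend should read, "Meg3 RNA foci occupy the interior; allele position is undetermined." RNase sensitivity identifies the signal as RNA, but RNA can gather away from its gene. Being noncoding does not settle whether Meg3 does so here. She should repeat the staining with tyramide, denature, and detect the locus by DNA FISH in another colour. With both alleles visible, foci should consistently lie within a resolution-based 3D cutoff, roughly 1 µm, of one. If so, she can remeasure from that DNA signal. Otherwise, she needs another allele tag.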